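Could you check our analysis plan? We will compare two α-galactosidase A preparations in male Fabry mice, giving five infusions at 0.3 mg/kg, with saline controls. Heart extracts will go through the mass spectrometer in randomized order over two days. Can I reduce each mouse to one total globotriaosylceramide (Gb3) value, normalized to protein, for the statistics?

Instrument drift comes to mind first, but randomizing keeps it from systematically favouring either group.

I also pause whenever several things become one value, since a real loss can vanish among them. Depleting dendritic cells in inflamed lung can leave their overall count flat, as inflammatory cells offset the missing conventional ones.

That requires parts that respond differently. Kidney has them: mono- and di-hydroxylated Gb3 resist treatment and compress differences, so there you would compare non-hydroxylated sums and list the rest separately. Mouse heart lacks those resistant species, so they cannot put a floor under your measurement.

Go ahead with one total per mouse. Compare the preparations by their ratio of geometric means, with a confidence interval, and report each as a percentage of saline.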